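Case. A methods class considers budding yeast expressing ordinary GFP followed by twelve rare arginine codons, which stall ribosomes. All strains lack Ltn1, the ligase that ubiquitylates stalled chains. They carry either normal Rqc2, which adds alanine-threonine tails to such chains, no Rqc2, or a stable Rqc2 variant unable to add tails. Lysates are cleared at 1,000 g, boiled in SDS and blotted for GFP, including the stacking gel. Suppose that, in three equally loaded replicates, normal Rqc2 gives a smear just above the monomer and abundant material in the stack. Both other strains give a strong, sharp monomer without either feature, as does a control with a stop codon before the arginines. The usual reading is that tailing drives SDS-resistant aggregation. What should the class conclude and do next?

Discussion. The interpretation requires that the material in the stack be aggregated reporter and that its formation depend on tails. Alanine and threonine add about 70 and 100 Da each, so tails of ten to forty residues would add roughly 1 to 3.5 kDa to a protein of about 29 kDa. That fits the smear just above the monomer. Retention in a stacking gel generally implies hundreds of kilodaltons or more, which would take thousands of added residues on a single chain, so tail length alone is not a credible explanation.

Chains still attached to tRNA would gain only about 25 kDa and should enter the resolving gel, while boiling in SDS dismantles ribosomes. Heavy ubiquitylation could produce larger species, but Ltn1 is absent throughout, and another ligase would need to add dozens of ubiquitins specifically to tailed chains. That is a much more strained account than aggregation.

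The comparison strains might lack aggregates because they make too little reporter. Their strong monomer bands in equally loaded replicates argue against this. Their aggregates might instead have been lost during clearing, but 1,000 g mainly removes unbroken cells and large debris, and there is no sign of a depleted reporter pool. Boiling can aggregate some proteins, yet the same GFP stays monomeric after identical treatment in the other samples, so neither GFP nor the arginine stretch is sufficient.

Deleting Rqc2 also removes its role in binding the stalled large subunit, which could have confused the result. The stable variant that cannot add tails addresses this, since the protein remains present while smear and stack disappear together. The stop codon control further ties both features to translation into the stalling sequence.

None of these alternatives survives well enough to justify another experiment. The class can conclude with good confidence that Rqc2-dependent tailing drives this stalled reporter into SDS-resistant aggregates when Ltn1 is missing, and should write up the three replicates with that conclusion.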